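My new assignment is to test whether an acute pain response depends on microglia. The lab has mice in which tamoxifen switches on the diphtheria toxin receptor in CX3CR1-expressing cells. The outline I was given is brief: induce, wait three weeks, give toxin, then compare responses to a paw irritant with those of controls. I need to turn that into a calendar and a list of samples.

My instinct is to test the morning after dosing, when depletion should be deepest. But waiting three weeks does not rescue dorsal root ganglion macrophages. They die alongside microglia, and because they can also feed pain, an immediate test could inflate the microglial share by an unknown amount.

What I can exploit is their faster return. Three days after the final injection, the ganglia should have refilled while the cord remains mostly empty. Both the irritant and the measurement belong on that day.

So my calendar has four intraperitoneal tamoxifen doses of 150 mg/kg, at least three weeks off, and two toxin doses of 50 µg/kg, with 48 hours between doses of each drug. Testing comes three days later. Evidence for this interval is limited, so I'll check it beforehand with counts at baseline and on days 2–4.

My samples are cord and ganglia for Iba1, and paw skin for F4/80, from every animal tested. Only the cord should be depleted. Behaviour can't replace this check, because removing macrophages can also blunt formalin's late phase and leave the early one intact.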